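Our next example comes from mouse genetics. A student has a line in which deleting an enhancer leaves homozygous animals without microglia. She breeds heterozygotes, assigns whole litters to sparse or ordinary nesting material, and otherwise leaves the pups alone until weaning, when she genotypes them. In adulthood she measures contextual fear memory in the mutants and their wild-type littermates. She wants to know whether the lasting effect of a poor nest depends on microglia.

Start by asking what happened to her control pups. Had she depleted microglia with neonatal clodronate, those controls would have been anesthetized and injected with empty liposomes. Microglia engulf such particles and can be changed by them, so a deficit might then reflect two challenges acting together. That possibility is still a hypothesis, and you would check it by adding saline and uninjected animals to each nesting condition.

But her mice lack microglia by inheritance. Nobody injected anything, and the wild types from sparse nests already show what the nest does without an added procedure. A saline group would answer no question she has.

So she goes ahead with the ordinary two-by-two analysis. Within each sex, she takes the sparse nest mean minus the ordinary nest mean for wild types, and again for mutants. She estimates the difference between those effects, with a confidence interval, allowing for shared litters. She also checks whether normally reared mutants can learn the task. If they can, a smaller stress deficit in mutants supports a role for microglia.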